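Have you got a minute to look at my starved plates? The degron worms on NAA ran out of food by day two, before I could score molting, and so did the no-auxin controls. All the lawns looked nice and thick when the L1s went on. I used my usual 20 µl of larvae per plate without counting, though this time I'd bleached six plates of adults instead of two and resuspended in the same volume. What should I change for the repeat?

You almost certainly just plated too many worms. Three times as many adults in the same final volume means roughly three times as many L1s in your 20 µl, and the controls starving too says the NAA isn't to blame.

For the repeat, plate by number:

- Mix the L1 suspension, count the live larvae in three 2 µl drops, and average them. Dilute first if they're too crowded to count.
- Adjust to about 5 larvae per µl, so your usual 20 µl delivers about 100. A well-seeded 6 cm plate will comfortably feed that many to adulthood, though 30 to 50 is easier for scoring molts closely.
- Flick the tube between plates, because L1s settle and the numbers will drift.

About 7 µl of an equally dense prep would get you near your old loading, but bleach yields vary enough that counting is worth the two minutes. If you need more animals, add plates or seed with 5 to 10x concentrated OP50.

Start with fresh larvae from well-fed mothers and don't score the starved ones, since starvation itself stalls development and molting. Keep a few spare seeded NAA and control plates, and check the lawns at 24 hours and again that evening, so you can move the worms before food runs out.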